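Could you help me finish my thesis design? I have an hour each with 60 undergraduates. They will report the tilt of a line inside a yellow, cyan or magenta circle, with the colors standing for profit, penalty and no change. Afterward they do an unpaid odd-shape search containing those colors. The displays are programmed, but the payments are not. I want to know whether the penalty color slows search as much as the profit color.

Attach the penalty to getting the answer right. You may be tempted to keep people trying by making mistakes dearer, but then attending to the penalty color pays.

Give everyone $10 and run 600 trials with counterbalanced colors and an 800 ms deadline. A correct penalty response costs 10 cents 80% of the time and earns 10 otherwise. Swap those probabilities for profit. Neutral responses, errors and timeouts always score zero. Explain only that winning and losing are possible.

Although skipping penalty targets is optimal, expect only a modest accuracy drop. The evidence is slim, so inspect pilot accuracy and timeouts by color and block. Prevent unequal learning by drawing each target from the colors tied for fewest correct answers.

At test, confirm that profit slows search relative to the trained neutral color, compare profit with penalty directly, and use a Bayes factor for penalty against neutral.

Finish by asking why their balance changed. Anyone mentioning color counts as aware. Spotting targets in order to skip them predicts penalty capture, particularly in that group. Finding neither capture nor an awareness interaction weakens this account without eliminating it.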